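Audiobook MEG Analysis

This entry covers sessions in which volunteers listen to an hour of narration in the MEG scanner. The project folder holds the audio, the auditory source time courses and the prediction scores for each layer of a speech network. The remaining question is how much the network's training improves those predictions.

These scores come from regressing brain signals on lagged activations, so even untrained layers can score well by passing sound information along.

1. Build the control from default initialization with several seeds, keeping fixed preprocessing and loading nothing learned. Permuting trained weights can lose sound information and inflate the apparent improvement.
2. Run the identical lagged regression on the network's input. Early control layers should roughly equal it, so investigate saturated or silent units if they score far lower.
3. Subtract the checked control's score from the trained score, because that difference reflects training.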